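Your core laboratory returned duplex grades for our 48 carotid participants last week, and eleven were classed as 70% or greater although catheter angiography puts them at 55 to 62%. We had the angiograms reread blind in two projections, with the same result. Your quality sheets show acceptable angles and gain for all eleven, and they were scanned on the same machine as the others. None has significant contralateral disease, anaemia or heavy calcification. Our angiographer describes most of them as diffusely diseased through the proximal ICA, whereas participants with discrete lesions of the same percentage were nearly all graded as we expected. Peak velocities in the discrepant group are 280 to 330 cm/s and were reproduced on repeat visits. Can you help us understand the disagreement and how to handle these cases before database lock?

Most likely, lesion length is inflating the duplex grades. From about 7 mm, longer stenoses tend to give higher velocities for the same lumen area. This may not hold everywhere, so check it in your participants.

1. Measure total angiographic lesion length and minimum area, ideally by densitometry, blind to duplex, in all 48. Plot velocity against length divided by area. If length is responsible, the eleven should fall into line.
2. Compare calibrated minimum and reference diameters with those of the discrete lesions. Smaller values in both suggest that diffuse disease has narrowed the reference, understating the stenosis: a 1.5 mm lumen is 70% against 5 mm but 57% against 3.5 mm. Remeasure all 48 against healthy, parallel-walled distal ICA, flagging arteries without it.
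3. If neither explains it, check existing CTA or rotational angiography for an irregular lumen that two projections missed, and review ICA/CCA ratios for high flow.

Before lock, retain both original results, add lesion length and a diffuse disease flag, and document any adjudication. Use the protocol's designated measure for the primary analysis, with sensitivity analyses accounting for length and excluding diffuse disease.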